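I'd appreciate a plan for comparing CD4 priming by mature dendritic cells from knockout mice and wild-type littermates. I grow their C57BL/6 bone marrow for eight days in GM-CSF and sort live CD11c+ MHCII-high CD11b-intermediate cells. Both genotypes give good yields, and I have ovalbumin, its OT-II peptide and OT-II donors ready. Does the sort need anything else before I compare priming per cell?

Your sort is suitable as it stands. Extra purification is needed in FLT3L cultures, where CD115+ CX3CR1+ precursors that prime poorly can occupy about half of the MHCII-high cDC2 gate. You grow your cells in GM-CSF, where the MHCII-high CD11b-intermediate gate already holds almost exclusively mature DCs. Go ahead with a standard titration.

1. Culture marrow from several mice of each genotype in parallel, using the same GM-CSF lot and feeding schedule. Keep each mouse separate, and handle all plates alike.

2. Pulse the cultures with 100 µg/mL ovalbumin for 30 minutes at 37°C, then wash thoroughly. Leave part of each culture unpulsed.

3. Sort live singlets through your existing gate, with identical boundaries for both genotypes. Record the gate's frequency and rerun a small aliquot to check purity.

4. Isolate naive OT-II CD4 cells and label them with a division-tracking dye. Use one pool for both genotypes within each experiment.

5. Count viable DCs and plate serial dilutions against 25,000 T cells per well. Include T cells alone, unpulsed DCs, and DCs loaded with a range of peptide concentrations.

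6. Harvest all wells at the same time, between days three and five. Measure dye dilution and the absolute number of live divided T cells. Check DC survival in spare wells early in the co-culture.

7. Plot the response against DC number for each mouse. Average replicate wells, then compare genotypes with the donor mouse as the unit of replication, accounting for experiment day.

If the knockout needs more DCs to reach the same response and survives equally well, you can read that as weaker priming per mature DC. A deficit with whole protein but normal responses across the peptide range points towards uptake or processing. A deficit with both suggests looking next at surface MHCII, costimulation and cytokines.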